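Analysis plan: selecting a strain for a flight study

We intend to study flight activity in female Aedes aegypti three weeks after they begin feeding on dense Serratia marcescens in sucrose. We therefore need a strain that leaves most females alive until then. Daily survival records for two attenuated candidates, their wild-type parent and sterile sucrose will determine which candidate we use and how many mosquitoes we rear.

All four treatments will run in replicate cups with and without separate drinking water. Water lengthens survival on dense S. marcescens, slightly with some strains and greatly with others, so a candidate's suitability could depend on the setup.

We will report day 21 survival for each treatment under each condition, without pooling. Starting numbers will equal the females needed for flight testing divided by the surviving fraction in the matching condition.

We will select the candidate whose lower survival figure is highest, and retain both conditions in the flight study if water changes survival or the differences among strains.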